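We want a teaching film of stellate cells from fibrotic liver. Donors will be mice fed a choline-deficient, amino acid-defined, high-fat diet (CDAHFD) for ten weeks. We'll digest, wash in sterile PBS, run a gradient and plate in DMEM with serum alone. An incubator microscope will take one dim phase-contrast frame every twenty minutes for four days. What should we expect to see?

Phototoxicity is the usual fear in long recordings, but such faint, infrequent exposures make it unlikely.

More important is that material from an unhealthy organ will sit for days in unprotected medium. Anything living within that organ has bypassed your aseptic precautions, and bacteria divide far faster than mammalian cells.

You may therefore film bacteria overrunning the field. CDAHFD preparations can be contaminated again and again where chow ones stay clear, probably because the liver already harbours organisms from the gut.

To improve your chances, add penicillin to 200 U/mL, streptomycin to 200 µg/mL and gentamicin to 70 µg/mL in the digestion mix and each subsequent buffer. Include antibiotics in the imaging medium, as some bacteria may survive, and rehearse with chow and buffer-only wells.

Even a clean film won't open with just the textbook's droplet-depleted cells. Expect around a third to be swollen with droplets and easily damaged. These autofluoresce green and appear to be stellate cells too. Take one starting image under 488 nm excitation, and stain a sister well for desmin, CD45 and F4/80 before writing the captions.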